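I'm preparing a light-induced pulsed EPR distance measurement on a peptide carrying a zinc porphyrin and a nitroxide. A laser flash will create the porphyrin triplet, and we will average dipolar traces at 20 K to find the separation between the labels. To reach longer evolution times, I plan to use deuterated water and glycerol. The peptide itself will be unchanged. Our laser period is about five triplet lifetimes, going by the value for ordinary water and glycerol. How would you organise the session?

Give the first part of the session to the triplet decay in your actual deuterated sample. An unchanged label does not guarantee an unchanged lifetime. The fullerene Y3N@C80 appears to keep its triplet about a third longer when its frozen toluene is deuterated. That may not transfer to your porphyrin and solvent, but I would reuse an old period only if it were about ten lifetimes long. At five, any appreciable increase pushes carry-over above 1%, and leftover triplets can distort the signal.

Set the field on a strong triplet feature at 20 K and step the delay between flash and echo across about five expected lifetimes. Porphyrin sublevels can decay at different rates, and spin relaxation may overlap with that decay, so take the slowest decay time as τ for scheduling. Repeat at half the flash rate, and keep halving until the fitted time and the echo per shot are both stable. Note the solvent mixture and its deuteration beside the result.

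Collect the dipolar traces with a laser period of 5τ or longer.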